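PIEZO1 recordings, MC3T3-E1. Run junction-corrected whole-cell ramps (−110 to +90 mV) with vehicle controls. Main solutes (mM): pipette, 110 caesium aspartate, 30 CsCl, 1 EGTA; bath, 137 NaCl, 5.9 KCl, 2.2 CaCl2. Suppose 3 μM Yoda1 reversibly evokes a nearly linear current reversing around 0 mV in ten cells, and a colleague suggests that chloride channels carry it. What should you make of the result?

Both solutions contain chloride, so the suggestion can be tested against the reversal potential. The bath holds about 147 mM chloride and the pipette 30 mM, placing the chloride equilibrium potential near −41 mV at room temperature. Monovalent cations are almost balanced, with 140 mM inside and 143 mM outside, so a nonselective cation conductance should reverse near 0 mV. The junction potential has already been corrected and cannot explain the 40 mV gap.

Some anion channels pass aspartate, which would narrow that gap. However, a rough relative permeability of 0.1 to 0.2 moves reversal only to about −33 to −27 mV. Reaching zero would require aspartate to pass as readily as chloride, which is implausible for the usual candidates.

Calcium entry could also recruit a secondary chloride current, since 1 mM EGTA is modest buffering. A substantial contribution would pull reversal negative, to around −20 mV if it supplied half the conductance, and at submaximal calcium it would tend to add outward rectification. Neither is seen, leaving room for only a minor component.

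The result is best read as a Yoda1-activated nonselective cation current, consistent with PIEZO1, and chloride channels are not a credible main carrier. The reversal near 0 mV, against a predicted −41 mV, already answers the colleague. Piezo1 knockdown would strengthen the molecular identification, but is not needed to settle the charge carrier.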